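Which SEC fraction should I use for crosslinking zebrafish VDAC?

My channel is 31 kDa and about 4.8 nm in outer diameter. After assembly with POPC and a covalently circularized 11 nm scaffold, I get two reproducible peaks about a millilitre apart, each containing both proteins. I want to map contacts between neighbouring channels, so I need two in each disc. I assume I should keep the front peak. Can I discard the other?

Keep both, because the back peak is the better bet. Choosing the front one assumes that another channel enlarges the disc, but your scaffold fixes the perimeter. The newcomer gets in by displacing lipid.

Try your numbers in N = 2(A − nP)/a. The bilayer is about 11 − 2 = 9 nm wide, so its area A is 64 nm². Each of the n channels has a footprint P of 18 nm², counting the hole, and a is 0.6 nm² per lipid. Going from one channel to two takes you from about 150 lipids to 90, trading some 40 kDa for 31 kDa. The pair also spans 9.6 nm, forcing an oval that holds even less. Such discs can trail the singles and even overlap with singles from a smaller scaffold, so those make a misleading standard.

This order is not established for membrane proteins generally. Verify it by counting barrels in cryo-EM classes from each fraction, backed by a calibrated gel. Equimolar channel and scaffold means two copies, whereas a 1:2 ratio means one.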